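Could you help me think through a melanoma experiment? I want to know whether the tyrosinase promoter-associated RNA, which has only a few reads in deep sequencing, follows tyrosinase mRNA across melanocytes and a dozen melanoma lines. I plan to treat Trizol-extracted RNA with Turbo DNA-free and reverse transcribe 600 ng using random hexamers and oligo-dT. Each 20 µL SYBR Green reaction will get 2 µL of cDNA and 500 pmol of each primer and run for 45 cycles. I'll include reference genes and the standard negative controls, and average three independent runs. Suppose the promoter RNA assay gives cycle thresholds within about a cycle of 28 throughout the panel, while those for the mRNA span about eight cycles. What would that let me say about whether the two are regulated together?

An eight-cycle spread means roughly 250-fold variation in mRNA, against a few-fold at most for the promoter RNA. That looks like independent regulation, but only if the signal at cycle 28 comes from the promoter RNA, and SYBR Green reports any double-stranded DNA.

When I work out the primer concentration, 500 pmol in 20 µL is 25 µM each, about 50 to 125 times the usual 0.2–0.5 µM. Primer-primer encounters rise roughly with the square of concentration, so dimers become far more likely. An abundant mRNA could still amplify ahead of them and show a real spread, whereas a transcript with only a few sequencing reads could easily lose that race. Because every well gets the same primers, dimers would cross threshold at about the same cycle in every sample, which is just the pattern described. Running 45 cycles is not itself the problem, since the signal appears by 28, and averaging runs would only reproduce the artifact.

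I also wonder about residual genomic DNA, which shares the promoter RNA's sequence and could give a similarly flat signal. Cycle 28 would need very roughly hundreds of copies per well. That is less likely after DNase treatment, and the no-RT controls would expose it.

So I couldn't yet say anything about co-regulation, because the likeliest source of the flat signal is primer-dimer, and I would expect the no-template control to come up near 28 too. I'd check whether 500 nM was intended, which is 10 pmol per reaction, and run at that level or lower. I'd then require a single melt peak, a product of the right size and sequence, a shift of about 3.3 cycles per tenfold dilution, and blank or much later negative controls. If the normalised signal still stayed flat, I could conclude that the promoter RNA's steady-state level does not track the mRNA across this panel.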